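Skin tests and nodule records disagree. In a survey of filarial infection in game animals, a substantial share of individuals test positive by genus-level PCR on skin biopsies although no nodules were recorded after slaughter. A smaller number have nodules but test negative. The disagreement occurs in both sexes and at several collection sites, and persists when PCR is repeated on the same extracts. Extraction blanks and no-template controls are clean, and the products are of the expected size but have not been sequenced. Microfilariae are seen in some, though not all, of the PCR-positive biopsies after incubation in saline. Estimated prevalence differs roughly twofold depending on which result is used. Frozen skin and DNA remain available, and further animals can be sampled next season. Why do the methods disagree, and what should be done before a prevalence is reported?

Most likely, the PCR also detects species that form no nodules. Overlooked nodules or early infections may contribute. Check whether only hides were searched, since in red deer Onchocerca flexuosa nodules tend to stay in the back fascia of the skinned carcass. Nodules with negative PCR suggest patchy microfilariae, non-reproducing worms or inhibition.

1. Sequence products from animals with and without nodules, plus recovered microfilariae, adding cox1 or 12S if needed. A species that forms no nodules supports the first explanation, while a nodule former suggests missed nodules. Clone or deep-sequence mixed products.
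2. Retest negative extracts diluted 1:10 with a spiked control, and re-extract frozen skin.
3. Next season, biopsy several standard sites, palpate hide and carcass, dissect around leg joints, and confirm that nodules contain worms.

Report nodule and skin PCR prevalence separately, with confidence intervals and by species where possible. Microscopy is less sensitive, so retain PCR positives lacking visible microfilariae.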